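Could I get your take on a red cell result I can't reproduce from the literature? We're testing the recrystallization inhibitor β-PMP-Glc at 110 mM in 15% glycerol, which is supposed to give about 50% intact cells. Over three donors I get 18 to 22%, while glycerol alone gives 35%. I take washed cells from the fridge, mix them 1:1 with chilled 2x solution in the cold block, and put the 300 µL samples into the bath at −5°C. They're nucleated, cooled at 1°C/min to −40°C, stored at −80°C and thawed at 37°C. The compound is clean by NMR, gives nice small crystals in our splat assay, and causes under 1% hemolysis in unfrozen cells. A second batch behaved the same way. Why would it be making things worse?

My best bet is that you keep everything cold. β-PMP-Glc needs a short spell with the cells at room temperature, and cold or skipped incubation can leave them worse off than glycerol alone. Glycerol enters red cells quickly even when cold, whereas the glucoside probably needs warmth to enter or interact with the membrane. Left outside, it may add osmotic stress during freezing, though the mechanism is uncertain. Neither your splat assay nor your unfrozen control would reveal this.

Bring cells and solution to room temperature, mix, and wait 10 minutes before the −5°C bath. Stagger samples to keep exposure equal, since survival falls again by 30 minutes. Using one donor, compare that with your cold method and 5- and 30-minute incubations, each with and without compound. If incubation is the problem, the compound should overtake its matched glycerol control at 5 to 10 minutes.

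If it doesn't, check these in order:

- The 2x solutions may differ. Make both from the same glycerol and saline stocks, and look for crystals in the chilled 220 mM solution.
- Cells may be lysing after thawing. Measure supernatant hemoglobin against total before any wash or dilution, since loaded cells burst in isotonic saline.
- The dose may be wrong for your conditions. Try small steps either side of 110 mM, since halving or doubling it can turn protection into harm. Include 110 mM sucrose as a nonpenetrating control. Similar damage from sucrose would suggest an osmotic effect.

Should the gap persist, match the hematocrit, diluent and storage time of the protocol you're following, and check whether its glycerol is w/v, since 15% v/v is about 19% w/v.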